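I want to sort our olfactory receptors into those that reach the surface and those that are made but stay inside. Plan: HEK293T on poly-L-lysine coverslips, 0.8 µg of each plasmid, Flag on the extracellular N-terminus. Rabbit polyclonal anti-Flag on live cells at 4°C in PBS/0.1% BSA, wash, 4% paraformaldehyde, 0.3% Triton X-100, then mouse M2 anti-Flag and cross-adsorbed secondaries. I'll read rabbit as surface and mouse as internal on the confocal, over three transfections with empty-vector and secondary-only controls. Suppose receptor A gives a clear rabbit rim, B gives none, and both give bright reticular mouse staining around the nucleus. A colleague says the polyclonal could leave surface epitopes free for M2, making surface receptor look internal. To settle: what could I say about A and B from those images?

The two antibodies have different access. Rabbit anti-Flag meets intact cells at 4°C, when endocytosis is largely stopped, so a rim reports exposed Flag. M2 arrives after permeabilisation and can bind any unoccupied Flag, inside or out.

Your colleague's mechanism is therefore real, as the polyclonal need not block every surface epitope. But leftover surface epitopes would give mouse signal at the rim, overlapping the rabbit. To change your reading, they would have to produce a bright perinuclear network, which plasma membrane staining will not do in a confocal section through the nucleus. That pattern is characteristic of the endoplasmic reticulum. For B, there is not even detectable surface receptor to cause the confusion. Incomplete blocking would matter if you calculated surface-to-internal ratios from whole-cell intensities.

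The other limit is sensitivity, since a little B could reach the surface unseen. A's rim shows that the live stain works, and B's mouse signal shows that it is expressed with a recognisable tag, so this only qualifies the wording.

With clean controls, you can say that A reaches the surface and also has a substantial intracellular pool, while B is made but stays inside, with none detectable at the surface under these conditions. Both internal pools look like endoplasmic reticulum, although naming the compartment firmly would take a marker such as calnexin. Your sorting stands, and I would simply describe the mouse channel as staining after permeabilisation and not count any mouse rim as internal.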